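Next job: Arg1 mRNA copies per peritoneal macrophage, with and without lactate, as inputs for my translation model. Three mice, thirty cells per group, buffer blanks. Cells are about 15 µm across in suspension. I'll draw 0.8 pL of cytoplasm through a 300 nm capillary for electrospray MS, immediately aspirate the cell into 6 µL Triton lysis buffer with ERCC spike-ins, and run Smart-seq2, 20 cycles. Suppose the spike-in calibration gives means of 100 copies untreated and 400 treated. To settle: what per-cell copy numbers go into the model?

Do not enter 100 and 400 as whole-cell counts. Use roughly 200 untreated and 800 treated as provisional values, and replace them with measurements from unsampled cells.

The question is whether the withdrawal takes enough RNA to matter, and here it does. A sphere 15 µm across holds about 1.8 pL, so 0.8 pL is 45% of the cell. Allowing roughly 0.2 pL for the nucleus, it is about half the cytoplasm, where most mature mRNA resides. Messenger particles and ribosomes are small enough to pass through a 300 nm opening, so something like half the Arg1 transcripts will leave with the MS sample. The ERCC spike-ins only meet what reaches the lysis buffer and cannot correct for that loss.

A stress response to the puncture matters much less, because immediate lysis leaves too little time for appreciable new Arg1 transcription.

The fourfold induction should survive if both groups have similar cell volumes. The absolute numbers will not, and using them uncorrected would roughly double any fitted translation rate per transcript. The twofold correction is itself rough, since volume varies with the cube of diameter and some mRNA is anchored and may stay behind.

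Collect intact cells from the same three mice, with and without lactate, and run them with the same buffer, spike-ins and cycling. Their calibrated means go into the model.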